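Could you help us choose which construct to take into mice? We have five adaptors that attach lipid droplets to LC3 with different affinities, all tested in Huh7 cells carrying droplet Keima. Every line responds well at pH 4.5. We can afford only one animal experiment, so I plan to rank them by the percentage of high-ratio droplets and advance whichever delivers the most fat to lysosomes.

Hold the ranking, because your strongest adaptor could score poorly. Lipid loading can weaken lysosomal acidification, which clamping cannot reveal. Evidence is limited, so check each construct.

Identify lipid-stained droplets enclosed by tagged LAMP1 in 3D. Measure the high-ratio fraction among enclosed (s), free (b), and all droplets (p). Compare constructs using (p − b)/(s − b), or enclosure counts when s approaches b.

Before choosing, measure surface LAMP1 and triglyceride in cells and serum-free medium after about six hours. An adaptor that triggers exocytosis delivers more than its images show.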